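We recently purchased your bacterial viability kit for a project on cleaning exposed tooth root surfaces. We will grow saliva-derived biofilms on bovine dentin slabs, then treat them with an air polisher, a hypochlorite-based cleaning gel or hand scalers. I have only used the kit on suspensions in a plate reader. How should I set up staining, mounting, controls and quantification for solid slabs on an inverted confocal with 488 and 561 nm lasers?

Stain the slabs directly and image them wet, unfixed and face down in a glass-bottom dish. Make remaining biofilm your main outcome, since these treatments largely remove cells. Assuming your kit is SYTO 9/propidium iodide (PI), I would proceed as follows.

1. Use flat slabs, about 4 × 4 × 1 mm, with the backs marked. Prepare and store them without hypochlorite. Standardize treatment time, nozzle distance and scaler strokes.

2. Rinse off the gel and powder. Give every group 5 minutes in 1% sodium thiosulfate, then rinse in saline, because residual hypochlorite keeps killing and bleaches dyes.

3. For the usual 3.34 mM SYTO 9 and 20 mM PI stocks, add 1.5 µL of each per mL of saline. Cover each slab with 200 µL for 15 to 20 minutes in the dark, then rinse gently.

4. Mount in saline over #1.5 glass, on a spacer just thicker than the biofilm. Stagger staining so you can image within an hour.

5. Scan sequentially, collecting 500 to 550 nm with 488 excitation and 600 to 680 nm with 561. Use a 20× to 40× objective with enough working distance, ideally water immersion, at 1 Airy unit with 1 µm steps. Keep settings constant.

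6. Include untreated biofilm, biofilm killed with 70% isopropanol, and single-stained and unstained slabs. Above all, stain sterile slabs after each treatment. Dentin autofluoresces, and hypochlorite can make it stain red without bacteria, probably because the damaged matrix retains dye. Thiosulfate cannot undo that damage, so your gel could appear to kill more than it does.

7. Take five stacks at preset positions per slab, starting with three slabs per group in each of three independent runs. Measure coverage and biovolume per area in BiofilmQ or COMSTAT, setting thresholds from the sterile controls and averaging per slab. Exclude diffuse red staining and rings around tubules.

Report the red fraction of cells as membrane damage, and back it up with colony counts from parallel slabs, since hypochlorite can also leave dead cells unstained. If dentin background overwhelms the cells, assess coverage by SEM and killing by culture.

A 488 nm reflection channel is worth adding, as it locates the surface even on clean or grooved slabs.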